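A hasty reader of a brain-tracing image would count every labelled neighbour as an input to the chosen neurons. Yet the tracer's entry receptor, supposedly silent elsewhere, is probably made in traces by other cells. These admit the label directly and inflate the count of local connections.

A plant receptor engineered to recognise a new chemical misleads similarly. It probably retains a slight grip on its original hormone, so generous hormone doses activate a switch that was thought to be indifferent. Both readings mistake "much reduced" for "absent".

**Exercise**

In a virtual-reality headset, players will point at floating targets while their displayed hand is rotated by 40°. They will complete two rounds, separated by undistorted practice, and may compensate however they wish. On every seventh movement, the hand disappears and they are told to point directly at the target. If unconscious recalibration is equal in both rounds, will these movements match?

**Solution**

The instruction corresponds to the silenced gene and the altered receptor, and deliberate compensation to the activity that lingers. Players should recall their tactic early in round two, in effect raising the dose. Those test movements may therefore deviate more, falsely suggesting faster recalibration. This probably happens with screen cursors, though in a headset it remains a suspicion. Identical schedules won't cancel it, because this background grows with aiming.

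To check, run a version that needs no switching. Fix the displayed hand's path 15° off target, explain this, and have players ignore it throughout. End each round with about ten cycles without feedback. An advantage caused by aiming should disappear. If round two is now smaller, remember that accurate feedback itself suppresses later adaptation in cursor tasks, and compare it with first-time players given equal undistorted practice.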